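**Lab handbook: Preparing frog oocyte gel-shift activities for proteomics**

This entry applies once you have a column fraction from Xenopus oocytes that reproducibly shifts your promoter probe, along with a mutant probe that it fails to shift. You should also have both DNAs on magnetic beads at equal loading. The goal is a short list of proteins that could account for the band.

Expose each half of the fraction to both bead types, in opposite orders. Binding just once can leave heavy background and factor in the control.

1. Incubate tube A with mutant beads and tube B with wild-type beads. This clears sticky proteins from both and factor from B.
2. Gel-shift both supernatants, because this procedure is little tested. Continue if A stays active and B is largely depleted.
3. Give supernatant A fresh wild-type beads to capture the factor, and B fresh mutant beads to sample background.
4. Wash and salt-elute identically, so the submitted pair is comparable.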